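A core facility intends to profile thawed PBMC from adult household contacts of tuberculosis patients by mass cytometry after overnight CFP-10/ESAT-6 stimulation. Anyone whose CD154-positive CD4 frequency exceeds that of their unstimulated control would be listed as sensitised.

**What could go wrong?** By overnight intracellular flow cytometry of thawed cells, most South African adolescents show such an excess before interferon-gamma release assay (IGRA) conversion, with no significant rise afterwards.

**Does that carry over here?** It is unproven, and laboratories' findings differ, so check whether CD154 separates local IGRA-negative from IGRA-positive adults.

**How should contacts be scored meanwhile?** Start with CD4 cells expressing IFN-γ, TNF or IL-2. List contacts who reach threefold background and a false discovery rate of at most 0.01 in the MIMOSA count model.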